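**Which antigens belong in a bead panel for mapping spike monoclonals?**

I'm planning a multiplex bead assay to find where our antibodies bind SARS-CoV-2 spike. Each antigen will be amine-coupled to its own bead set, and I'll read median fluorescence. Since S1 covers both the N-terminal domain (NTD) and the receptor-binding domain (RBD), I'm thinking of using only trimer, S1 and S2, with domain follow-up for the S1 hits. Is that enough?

Add NTD and RBD beads from the outset. S1 contains their sequences, but a negative S1 bead cannot tell you that an antibody won't bind them. In ELISA, an antibody can recognize NTD and the trimer and still miss S1. The evidence goes no further than one commercial pair of fragments on plates, so see for yourself what happens on beads. S1 might conceal the epitope, or the preparation or immobilization might be at fault, and switching instruments isn't guaranteed to fix any of these.

Couple the five antigens at matched molar inputs and run every antibody against them all. Prepare tag-captured versions too, and use that format if it brings back S1 binding. Include controls that recognize both S1 and each domain, remembering that a bright control only confirms that antigen is on the bead.

If an antibody lights up just NTD and trimer, keep NTD as your lead. Isolated domains can mislead too, so test knockout mutations and competition with mapped antibodies on the trimer, and call it an NTD epitope when those agree.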